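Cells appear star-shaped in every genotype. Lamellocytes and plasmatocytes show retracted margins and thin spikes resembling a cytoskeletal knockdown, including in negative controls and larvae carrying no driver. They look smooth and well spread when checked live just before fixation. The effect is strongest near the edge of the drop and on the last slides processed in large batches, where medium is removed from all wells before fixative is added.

Your cells are most likely starting to dry between removal of the medium and addition of fixative. The film is thinnest at the edge of the drop and the last slides wait longest, which fits your pattern. As the margins retract, strands stay anchored to the glass and look like spikes.

Fix without ever uncovering the cells. Add an equal volume of 8% formaldehyde in PBS gently to the medium already in each well, giving 4%, and leave it for 10 to 15 minutes at room temperature. If you must remove medium, do one well at a time and refill it immediately. Let the cells settle in a humid box, and stagger large batches so that spreading times match.

To confirm, split one control bleed across three wells. Add fixative directly to the first, drain and immediately fix the second, and leave the third drained for two minutes before fixing. Stars mainly in the third point to drying, while stars in both drained wells mean that draining itself is too harsh.

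If even the first well is spiky, suspect the fixative. Make it fresh from methanol-free stock, check that the final buffer is 1x, and avoid using it cold.

I would repeat the affected batches, since processing order could pass for a phenotype, and mix up the genotype order from now on.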